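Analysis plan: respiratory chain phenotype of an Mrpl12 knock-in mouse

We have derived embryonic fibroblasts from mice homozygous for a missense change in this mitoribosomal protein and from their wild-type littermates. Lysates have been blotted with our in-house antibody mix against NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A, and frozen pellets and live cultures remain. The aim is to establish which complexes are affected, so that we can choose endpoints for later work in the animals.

Complex IV will not be scored from the existing blots alone. Although mitoribosomes make MT-CO2, its band can remain normal while other subunits and enzyme activity fall. We could therefore mistake a combined deficiency for isolated complex I deficiency and drop a relevant endpoint.

**Primary measurements.** We will assay respiratory chain enzyme activities in every line, whatever MT-CO2 shows. We will also blot nuclear-encoded COX4 on its own membrane, since at about 17 kDa it runs near NDUFB8. Signals will be normalized to total protein, never to COX4.

**Supporting measurement.** If material permits, we will run whole-cell proteomics with several wild-type lines. We will plot log2(mutant/wild-type mean) for each subunit, grouped by complex and by large and small mitoribosomal subunit. Groupwide shifts may expose mild complex III loss. Complex II should be preserved, whereas both ribosomal groups may decline.

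**Decision rules.** Complex IV will be classified as follows:

- It is deficient if activity is below our wild-type reference range.
- Its abundance is reduced if MT-CO2, COX4 or the subunit group is reproducibly below the control range.
- It is unaffected in these cells only if activity and several subunits are normal.
- It is undetermined if a normal MT-CO2 band is the only usable result.

**Confirmation.** Both genotypes will receive wild-type Mrpl12 cDNA or control vector, with mutant/wild-type ratios calculated within each vector. Deficits caused by the allele should improve only with the cDNA. We will include uncoupled respiration because basal respiration may recover little.

**Interpretation.** Preserved MT-CO2 will not be taken to mean that the allele is mild or harmless, and any statement about translation will require pulse labeling. The evidence for this precaution is limited and comes from human fibroblasts, so we will check each marker against activity in our mice. Heart and skeletal muscle will be assessed separately because their defects may be stronger.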